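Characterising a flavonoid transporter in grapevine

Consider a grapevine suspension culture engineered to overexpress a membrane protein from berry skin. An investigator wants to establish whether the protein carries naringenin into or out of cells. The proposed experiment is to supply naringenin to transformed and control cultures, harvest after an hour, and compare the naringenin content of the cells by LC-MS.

A fed compound's concentration is a safe guide only when little of it is metabolised. Tobacco BY-2 cells given fraxetin illustrate the danger: expressing the exporter NtPDR3 can increase the free compound inside, although stored glycosides decline around fivefold. Whether grapevine cells need the same accounting depends on what they do with naringenin.

Begin by comparing fed with unfed cultures for new products, including peaks heavier by multiples of 162.053 Da, the increment for a hexose. Where metabolism proves negligible, naringenin in cells and medium is sufficient. Otherwise, the conjugates must be quantified in both fractions against suitable standards.

Use equally dense, identically treated cultures, and freeze cells and medium directly after filtration. With C and M as the summed moles in cells and medium, retention is C/(C + M). Dividing C + M by the dose gives recovery and exposes unequal losses.

Since diminished conjugation also leaves less trapped inside, a firm assignment needs separate evidence. Until then, the investigator should interpret reduced retention with increased external compound as likely export.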